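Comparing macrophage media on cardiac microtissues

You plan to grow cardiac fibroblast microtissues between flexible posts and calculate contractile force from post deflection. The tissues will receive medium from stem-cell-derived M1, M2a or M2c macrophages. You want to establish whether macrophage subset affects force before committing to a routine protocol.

Possible fault: Collecting only after washout may make distinct subsets look alike. This happens in dermal collagen gels with macrophages from a human monocytic line, where clear subset differences are confined to medium from the first 24 hours. Loss of an early cytokine burst probably explains the M1 part. Your post assay needs its own test.

Check: Retain the 0–24-hour medium, wash the macrophages, and collect again at 48 hours. Measure force under both, under plain medium, and under each polarising mixture pre-incubated for a day without cells. The last control matters because LPS plus IFN-γ alters gel compaction without any macrophages. Use one serum level throughout.

Action: When late medium distinguishes the subsets, adopt it. When agents alone reproduce the early pattern, do not attribute that pattern to secretion. When only early medium distinguishes them and the agents fall short, measure its factors in three batches and try agent-free reconstructions at the mean concentrations on your posts.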